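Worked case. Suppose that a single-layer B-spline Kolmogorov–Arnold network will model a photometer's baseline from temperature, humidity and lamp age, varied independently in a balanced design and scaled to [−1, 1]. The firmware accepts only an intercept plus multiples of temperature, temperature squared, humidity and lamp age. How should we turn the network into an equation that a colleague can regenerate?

Replacing learned curves with formulas adds a second fit, whose repeatability is a separate matter from the network's. When that fit selects among functions and tunes nonlinear constants, minute numerical differences may steer it to different answers. This probably explains why pykan's automatic conversion can produce good and useless equations from one seed, and so needs repeating and scoring.

Here the firmware dictates every term, and all five unknowns enter linearly. Given at least three well-spaced temperatures, the balanced design has one well-conditioned least-squares solution. Rounding has no competing outcomes to decide between.

Fix the seed, train the network, and regress its calibration predictions on the four terms and an intercept, once. Check accuracy on held-out readings, as for any calibration, and give your colleague the coefficients, data and script. Repeating the extraction would add nothing.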